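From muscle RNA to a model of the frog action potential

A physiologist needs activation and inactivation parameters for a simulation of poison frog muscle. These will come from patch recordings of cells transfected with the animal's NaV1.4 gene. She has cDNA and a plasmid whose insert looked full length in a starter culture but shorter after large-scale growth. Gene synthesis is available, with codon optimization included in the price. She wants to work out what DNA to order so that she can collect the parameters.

The parameters require intact channels, and their DNA must first survive many bacterial generations. If deletions give cells a growth advantage r per generation, the ratio of deleted to intact cells grows as (1 + r)^n over n generations. Rare deletions can therefore dominate a large culture.

Suppose the trouble lies in nucleotide features, such as repeats or cryptic promoters. An optimizer selecting for expression need not remove them, so its product can remain unstable. Because their locations are unknown, the best chance of disrupting them is to change every base that the protein allows.

She should therefore minimize identity = bases matching the native sequence ÷ coding length, holding the translation fixed. That means sequencing cDNA PCR products directly, choosing each codon's most divergent synonym, removing new repeats, promoter-like motifs, GC extremes and rare-codon runs, and ordering with optimization disabled.

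The mechanism is unproven, and practical support extends only to poison frog NaV1.4. She should confirm the entire plasmid sequence after regrowth, and demonstrate currents above mock controls, before fitting her model.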